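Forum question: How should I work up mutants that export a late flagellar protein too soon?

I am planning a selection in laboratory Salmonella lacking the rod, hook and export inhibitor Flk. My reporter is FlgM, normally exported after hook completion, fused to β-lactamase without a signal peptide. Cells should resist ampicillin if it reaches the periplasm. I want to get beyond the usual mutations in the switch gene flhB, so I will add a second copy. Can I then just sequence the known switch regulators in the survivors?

Best answer: First find out whether each survivor needs its flagellar exporter. In this Salmonella background, the selection yields both secY mutants and mutants in the pore genes fliP, fliQ and fliR, and your shortlist would miss both. The secY class can account for about half of colonies picked by size. They very likely move the reporter through the general Sec pathway.

1. Express the second flhB copy from an arabinose-driven promoter, with 0.2% arabinose in cultures and plates. Expect mutant frequency to fall at least a hundredfold.
2. Grow ten independent cultures, and plate 10^9 cells from each on bile-salt agar with 15 µg/mL ampicillin. Incubate overnight at 37°C, then replica-plate onto the same medium.
3. Take one large and one small colony per culture. Pick randomly instead if you want each class's share.
4. Delete fliP in a copy of every isolate and retest resistance. This is the decisive step, because it shuts down flagellar export.
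5. Set aside anything that remains resistant. Sequence its secY and the junction upstream of the reporter, where deletions can supply a signal peptide.
6. Map and sequence those that lose resistance, beginning with the flhBAE and fliE–fliR regions.
7. Delete the hook-length ruler gene fliK in those original isolates. Pore mutants need FliK even with no hook to measure, whereas mutants lacking FlhB's cleaved domain do not. Mutations in fliK itself also arise, so let the sequence decide the assignment.
8. If one recessive allele keeps turning up, supply its wild-type gene and select again.

Two tempting shortcuts fail. Restoring Flk inhibits both pore mutants and those FlhB mutants, so it cannot distinguish them. Most pore mutants export early substrates poorly, but normal early export does not rule one out.

Once an allele gives fliP-dependent resistance in a fresh parent, accept it as flagellar and skip sequencing secY.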